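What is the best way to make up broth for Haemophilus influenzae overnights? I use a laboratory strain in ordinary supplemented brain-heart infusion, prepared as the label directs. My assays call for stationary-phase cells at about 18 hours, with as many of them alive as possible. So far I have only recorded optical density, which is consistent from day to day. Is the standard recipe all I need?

An 18-hour viable count reflects both how many cells grew and how many survived after growth stopped. H. influenzae acidifies its broth, so a starting pH that suits early growth need not give the most survivors. It grows well from pH 9.0, and you can expect roughly four times the live count of a pH 7.5 start, probably because the extra base neutralizes acidic waste. The important thing is to test that high, since a cautious rise of a few tenths may miss most of the benefit.

1. Dissolve 3.7 g of broth powder in 90 ml of water. Autoclave for 15 minutes at 121 °C and let it cool.
2. Bring it to pH 9.0 with 1 M NaOH, make up to 100 ml, and pass it through a 0.22 µm filter. This order keeps the sugars from being heated in alkali. Make batches at 7.5 and 8.5 too.
3. Immediately before use, add hemin to 10 µg/ml and NAD to 2 µg/ml, as NAD breaks down in alkali. Check the pH of an aliquot.
4. Put equal inocula into 5 ml portions in vented tubes. Incubate at 37 °C and 200 rpm in 5% CO₂.
5. At your actual harvest time, measure the pH and plate dilutions. Calculate CFU/ml as colonies × dilution factor ÷ ml plated. Your optical density readings include dead cells and cannot replace this step.
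6. Run the comparison on three separate days and adopt the pH with the highest count.

The evidence is narrow, and 9.0 is not a proven optimum. Recheck if you change strain, medium or harvest time, or move to room air, and make sure pH does not disturb your assay. Do not use this with ornithine-supplemented broth, where strains with ornithine decarboxylase raise the pH themselves and can die almost completely overnight.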